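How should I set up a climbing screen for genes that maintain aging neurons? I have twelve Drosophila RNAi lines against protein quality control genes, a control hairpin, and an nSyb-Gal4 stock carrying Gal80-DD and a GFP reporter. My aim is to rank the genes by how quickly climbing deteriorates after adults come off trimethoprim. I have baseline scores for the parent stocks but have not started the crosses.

The usual approach is to rear everything on trimethoprim at 25°C and accept any line that ecloses well. Unfortunately, much of the driver's activity survives at that temperature, and damaged animals can still eclose. Your top hits could simply be the genes most needed during development.

Use the drug and 18°C together. Vortex solid trimethoprim into molten food at 50°C to 0.29 g/L, which is 1 mM. Keep the food covered at 4°C and use it within a week. Hold every cross at 18°C until adults emerge, then move those adults to plain food at 25°C.

Run the first climbing test on day 1 and repeat weekly, using five or more cohorts of 10–15 males per line. Rank only lines that start out like the control. For each hit, also score a relevant cellular defect, such as ubiquitin-positive aggregates, in larvae and young adults. A hairpin can cause harm while GFP remains undetectable.

The evidence comes from a single RNAi line, so pilot yours at both temperatures, with and without drug, and compare the larval defects.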